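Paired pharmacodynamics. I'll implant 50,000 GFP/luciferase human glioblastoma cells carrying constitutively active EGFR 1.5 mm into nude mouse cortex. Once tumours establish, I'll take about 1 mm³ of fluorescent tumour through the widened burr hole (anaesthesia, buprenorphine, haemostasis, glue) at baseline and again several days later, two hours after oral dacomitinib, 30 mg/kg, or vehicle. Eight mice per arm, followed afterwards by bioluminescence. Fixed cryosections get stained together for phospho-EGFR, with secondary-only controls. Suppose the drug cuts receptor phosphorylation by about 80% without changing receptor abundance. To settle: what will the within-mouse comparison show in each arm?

The pairing requires that the first biopsy leave both the mouse and the remaining tumour fit for a second measurement. Neurological injury is conceivable, but 1 mm³ is only about 0.2% of a mouse brain, and the tissue removed is fluorescence-identified tumour at a superficial site, reached through an existing opening. Lasting impairment would generally require substantial bleeding or damage to deeper structures. With haemostasis and analgesia, brief postoperative effects are much likelier than deficits that compromise follow-up.

Wounding could also release EGFR ligands and raise phosphorylation in the second sample. However, the constitutively active receptor signals largely independently of ligand, several days separate the biopsies, and the vehicle arm undergoes the same surgery. Hiding an 80% reduction would take roughly a fivefold rise, which is implausible here. Phosphate loss after excision is likewise a small concern, since such small pieces fix quickly when immersed promptly.

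The dacomitinib mice should therefore show a clear fall in phospho-EGFR from their own baselines, towards roughly one fifth of the initial background-subtracted signal in viable GFP-positive tumour. The measured fall may be somewhat smaller than 80%, because staining is not perfectly linear and secondary-only controls do not capture nonspecific primary binding. Vehicle mice should have second-to-first ratios scattered around one. Comparing those ratios between arms should readily demonstrate target inhibition, with the animals remaining available for bioluminescence follow-up.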